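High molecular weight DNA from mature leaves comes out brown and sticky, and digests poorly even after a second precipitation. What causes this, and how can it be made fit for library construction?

The brown colour is almost certainly oxidised polyphenols, and the stickiness is polysaccharide. Both inhibit enzymes and come down with DNA in alcohol, so reprecipitating achieves little. Oxidised phenolics can bind irreversibly, so I would start again.

Use young leaves if possible, from plants kept dark for 24 to 48 hours to deplete starch. Grind in liquid nitrogen and, before lysis, wash the powder in cold sorbitol buffer (0.35 M sorbitol, 100 mM Tris pH 8, 5 mM EDTA, 1% PVP-40 and fresh 1% mercaptoethanol). Spin at about 3,000 g for five minutes and repeat until the supernatant is neither coloured nor viscous.

Lyse in 2% CTAB, 1.4 M NaCl, 100 mM Tris, 20 mM EDTA, 2% PVP and 1% mercaptoethanol at 55 to 60 °C for 30 to 60 minutes. Allow at least 10 ml per gram, because overloading undoes everything else. Treat with RNase, extract twice with chloroform and isoamyl alcohol (24:1), and add 0.7 volumes of room temperature isopropanol. Hook the DNA out, since spinning collects contaminants too. Wash in 70% ethanol and dissolve overnight, using wide-bore tips throughout.

For BAC-sized DNA, or if mature leaves still give trouble, isolate nuclei first in a sucrose buffer with PVP, mercaptoethanol and 0.5% Triton X-100. For BACs, embed them in agarose plugs before lysis.

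If the existing sample is irreplaceable, bring it to 2 M NaCl and precipitate with two volumes of ethanol, which leaves much of the polysaccharide dissolved. Follow with a gravity-flow anion exchange column, accepting some loss of yield and length.

Aim for A260/280 near 1.8, A260/230 of about 2 or above, and similar absorbance and fluorometric concentrations, then check size on a pulsed-field gel. Before committing the prep, digest lambda DNA alone and mixed with your sample. If lambda cuts only on its own, soluble inhibitors remain and further cleanup should help. If it cuts in both while yours resists, re-extract, after checking that the enzyme is insensitive to plant methylation.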